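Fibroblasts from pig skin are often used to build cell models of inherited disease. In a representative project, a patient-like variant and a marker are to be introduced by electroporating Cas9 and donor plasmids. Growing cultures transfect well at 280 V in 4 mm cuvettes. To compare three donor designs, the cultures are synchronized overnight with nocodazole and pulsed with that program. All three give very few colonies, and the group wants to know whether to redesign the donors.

A hasty reading would blame the donors for colonies that may have been lost at the pulse. Overnight nocodazole can make fibroblasts so sensitive that their customary voltage kills most of them, leaving too few for any donor to look good. Loss of microtubules and mitotic stress are possible explanations, though neither is established.

Restore survival before judging the constructs.

1. Add nocodazole 15 hours before harvest, starting at 0.7 µg/ml. Avoid letting the arrest run on to 18 hours.
2. Load each cuvette with about two million cells and 20 µg plasmid in 250 µl Opti-MEM, using ethanol-washed DNA at about 2 µg/µl.
3. Pulse at roughly 75%, 85% and 100% of the customary voltage, here 210, 240 and 280 V. Two 10 ms square pulses separated by 10 seconds are a reasonable starting pattern.
4. Seed an equal number of arrested cells without pulsing. The following day, calculate survival as live pulsed cells divided by live control cells.
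5. Multiply each live count by its transfected fraction, and keep the voltage with the largest product.

Also ask whether synchronization is worth keeping, since its benefit to knock-in is small. Supplying the drug only in the cuvette may increase apparent knock-in severalfold. Take unsynchronized cells, include 7 µl of 2.5 mg/ml nocodazole per 250 µl to reach 70 µg/ml, and pulse at 280 V. Plate in drug-free medium and replace it after 15–18 hours. Run a parallel cuvette containing the same DMSO concentration, about 3%.

Compare the donors under the better condition after about ten days, verifying both junctions by PCR and sequencing. Resistant colonies alone do not demonstrate targeting.

This guidance derives from a mouse reporter line, and laboratories do not all see the same effects. Pig cells and endogenous loci require the checks above before any scaling up.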